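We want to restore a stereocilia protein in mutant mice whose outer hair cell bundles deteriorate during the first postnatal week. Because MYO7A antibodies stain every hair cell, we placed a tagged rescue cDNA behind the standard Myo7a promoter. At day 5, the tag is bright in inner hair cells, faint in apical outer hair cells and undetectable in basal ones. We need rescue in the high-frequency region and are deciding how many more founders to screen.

Begin with what generates each signal. Let C be a cell's canonical MYO7A and S its other isoforms. The antibody detects both:

Antibody signal ∝ C + S.

The promoter fragment comes from around the canonical first exon, so, roughly:

Transgene signal ≈ k × C,

where k reflects the line's copy number and integration site.

The fraction C/(C + S) is large in inner hair cells, about half in apical outer hair cells and near zero in basal ones. Basal cells therefore stain well through S while making almost no transgene. Another founder changes k, but multiplying nearly zero achieves little. The promoter must be replaced.

S probably comes from a downstream transcription start, but that is an inference and supplies no validated promoter. Instead, make expression independent of C. Assemble CAG, a loxP-flanked stop cassette, the cDNA and polyA, in that order, and cross to Atoh1-Cre or Gfi1-Cre. Myo15-Cre and prestin drivers may start too late for this rescue.

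This design rests on general practice, so verify it at day 5. Image every turn identically, and record the positive fraction and tag/MYO6 intensity ratio separately for inner and outer hair cells.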